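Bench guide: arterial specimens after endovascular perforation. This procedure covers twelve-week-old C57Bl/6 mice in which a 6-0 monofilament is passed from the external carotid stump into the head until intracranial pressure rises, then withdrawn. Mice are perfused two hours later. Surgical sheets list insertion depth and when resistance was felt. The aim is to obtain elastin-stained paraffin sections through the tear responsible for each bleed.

1. Plan to collect the entire intracranial internal carotid artery. In this strain, the tear usually appears to lie proximally, near a sharp bend just inside the skull. Sampling only the bifurcation could miss most tears.
2. Map freshly euthanized pilots first, because evidence is limited and the site probably varies with strain or filament size. Advance about 2 mm beyond resistance, which does not establish arrival at the bifurcation. Leave the filament in to mark the tiny hole.
3. Open the skull laterally from the foramen magnum, remove the calvarium and gently press the cerebellum to expose the artery. Record the exit, then cut the filament before removing the brain.
4. In study mice, cut flush with the carotid canal's inner opening under direct vision, since the tear may be adjacent.
5. Cut distally beyond the bifurcation, keeping middle and anterior cerebral stumps to cover rarer sites.
6. Section from the proximal end, seeking a breach flanked by intact vessel. If it is absent or touches the edge, examine the skull base stump, which may retain it.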